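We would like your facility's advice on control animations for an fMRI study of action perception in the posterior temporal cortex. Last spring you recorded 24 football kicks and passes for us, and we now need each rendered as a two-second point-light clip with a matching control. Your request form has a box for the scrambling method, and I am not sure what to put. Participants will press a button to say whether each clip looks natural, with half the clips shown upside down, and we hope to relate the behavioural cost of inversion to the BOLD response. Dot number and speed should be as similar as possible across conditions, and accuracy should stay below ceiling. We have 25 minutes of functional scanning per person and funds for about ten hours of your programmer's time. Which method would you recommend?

I would put "graded temporal phase scrambling, with joints desynchronised within each limb" in the box. Each dot keeps its own path but is shifted in time, so dot number is identical, speeds are closely matched, and the size of the shifts controls difficulty. Spatial scrambling destroys the body's shape, so accuracy would probably be at ceiling.

Independent shifts for each dot will do, or draw three offsets and assign them to each limb's three joints in a fresh random order. Avoid shifting whole limbs as units. That can remove the inversion cost you need, probably because a control with intact limbs still looks human, so inversion degrades both kinds of clip alike. The size of the cost is uncertain for single footballers, so confirm it in your pilot.

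Because kicks do not repeat, wrapping the clips would create telltale jumps. The shifted segments should come from the longer recordings, with about 300 ms spare at each end and the kick itself always inside the window. If the takes are too short, smoothly warp each dot's timing with the endpoints fixed, accepting small speed changes. Either way, remove overall body travel first so that the dots do not drift apart, and compare speed distributions afterwards.

Pilot four or five levels, with maximum shifts from about 50 to 300 ms, on six to eight people outside the scanner. Choose one giving roughly 85% correct upright and 70% inverted, and use it for both orientations and all participants, so that inversion cost is not confounded with stimulus differences. Ten hours should cover scripting, checking and rendering if the recordings are clean. Ask for several scrambles per action so that people cannot memorise them.

Your 96 clips can each appear twice, using a fresh scramble for repeated controls. At an average of six seconds per trial, including jitter, that gives 48 trials per condition in four runs of about five minutes. Give practice beforehand, counterbalance the buttons, and model response times, since inverted trials will be harder.

Spend the remaining five minutes on a blocked localiser comparing intact with spatially scrambled figures, which is the better contrast for finding the posterior superior temporal sulcus independently. Individual inversion costs will be noisy with this many trials, so add a behavioural session outside the scanner if you plan to correlate them with BOLD across people.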